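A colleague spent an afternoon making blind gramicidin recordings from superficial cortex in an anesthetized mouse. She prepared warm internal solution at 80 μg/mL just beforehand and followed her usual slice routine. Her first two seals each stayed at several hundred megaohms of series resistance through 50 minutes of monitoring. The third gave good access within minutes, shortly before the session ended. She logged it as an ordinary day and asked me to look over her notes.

She could have saved 80 minutes for other cells. In living cortex, fresh, warm gramicidin at that strength perforates usable patches in roughly 10 minutes, and any remaining above 100 MΩ reportedly stay unusable. The slice routine mostly prolongs failures. Next time she should time each seal, record when resistance flattens below 100 MΩ, and withdraw at 10 minutes if it is still higher, even with a slow decline. Support for that cutoff is informal, so she should plot her next attempts and check that successes arrive comfortably ahead of it.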